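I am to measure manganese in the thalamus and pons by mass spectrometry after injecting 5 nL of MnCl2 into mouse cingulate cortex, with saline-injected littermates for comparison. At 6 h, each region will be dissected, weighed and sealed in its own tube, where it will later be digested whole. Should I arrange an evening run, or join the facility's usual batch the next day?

Native manganese is the obvious worry, but the littermates let me subtract it.

What catches my eye is the long wait between a pulse and its measurement. A substance that is being removed can be gone by then, as the precursor of a brown bacterial pigment nearly vanishes from darkening cultures, probably by oxidising. In living mice, even the distant locus coeruleus enhances on MRI by 6 h and fades by 24 h, probably as the injection site empties, while the nearer globus pallidus and substantia nigra gain, possibly through relays.

Such losses need a way out, though, and my tubes offer none. Manganese cannot travel to another region, and oxidation leaves the amount of the element unchanged. Tomorrow's reading will still describe the brain at 6 h. I will join the usual batch, digest each piece whole and report manganese per gram above the controls.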